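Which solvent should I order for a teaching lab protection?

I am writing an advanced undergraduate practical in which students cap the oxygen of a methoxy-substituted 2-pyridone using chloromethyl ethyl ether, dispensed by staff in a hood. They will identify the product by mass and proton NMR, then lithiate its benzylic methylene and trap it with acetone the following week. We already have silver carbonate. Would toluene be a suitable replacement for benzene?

Silver carbonate in a non-polar solvent is the textbook choice, but with this electrophile it can alkylate only nitrogen. Your planned measurements would miss that, and students could later see the anion colour yet obtain no adduct.

Order dry DMF and omit silver. Use 0.3 M pyridone, 2 equivalents of DIPEA and 3 of the carcinogenic chloroether for 3 hours at room temperature, then separate on silica. Oxygen should predominate, though evidence is limited, so rehearse it. Add carbon NMR: the newly attached methylene lies near 91 ppm on oxygen and 71–78 ppm on nitrogen.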